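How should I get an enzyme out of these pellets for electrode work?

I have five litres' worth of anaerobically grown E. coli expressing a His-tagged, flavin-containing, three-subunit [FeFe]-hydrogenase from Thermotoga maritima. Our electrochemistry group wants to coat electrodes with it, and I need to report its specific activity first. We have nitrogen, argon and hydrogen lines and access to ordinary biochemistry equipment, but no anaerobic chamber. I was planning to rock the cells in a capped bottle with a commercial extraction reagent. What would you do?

Sonicate the cells under argon in buffer containing DTT and FMN. A capped bottle of detergent seems safer, but it can yield a complex that purifies and yet has only a few percent of the activity you could have recovered. Your gas lines can provide enough protection from oxygen.

1. Saturate all buffers with nitrogen. Flush the pellets with argon, and do the same for the suspension and extract later.
2. Resuspend your cells in about 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.
3. Pulse at about 20% amplitude, 5 seconds on and 5 seconds off, for 40 minutes of elapsed time. Keep the tip submerged and the sample below 10 °C in ice water. Probes differ, so stop when released protein or activity levels off.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated in the same buffer without FMN, then wash and elute.
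5. Measure activity per milligram in extract and eluate by following benzyl viologen reduction at 578 nm in hydrogen-saturated buffer. Start at 37 °C with about 20 µg of purified enzyme, and run a nitrogen-saturated control.
6. Confirm hydrogen evolution from reduced methyl viologen. Neither dye assay establishes activity with physiological partners.

Some [FeFe]-hydrogenases reportedly fade faster without fresh dithionite. Check that your resin tolerates it, then try buffers with and without it.

The preference for sonication comes from a single enzyme, and the benefit may owe something to the additives and the cold, so keep them all. Certain hydrogenases tolerate detergent well. If you want to use your reagent, first divide one pellet between the two methods, match the additives and compare specific activities.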